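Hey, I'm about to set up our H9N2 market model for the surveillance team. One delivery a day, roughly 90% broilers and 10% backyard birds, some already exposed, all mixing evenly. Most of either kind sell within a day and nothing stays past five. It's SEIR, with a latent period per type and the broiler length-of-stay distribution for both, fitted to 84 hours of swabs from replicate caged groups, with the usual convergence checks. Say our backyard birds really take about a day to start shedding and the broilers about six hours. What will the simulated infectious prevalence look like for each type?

Infectious prevalence will be clearly higher in broilers than in backyard birds. Both should follow a daily cycle, dropping when the delivery dilutes the stock and climbing as exposed birds start shedding, with broilers rising earlier and more steeply.

Even mixing gives both types the same force of infection, so the difference comes from the race between latency and sale. A broiler infected soon after arrival often sheds that same day, while a backyard bird is usually sold still latent. As a rough illustration, with exponential waiting times and a mean stay of 12 hours, about two thirds of infected broilers would shed before sale, against one third of backyard birds. The actual prevalences will depend on your fitted transmission rate and arrival states.

Borrowing the broiler length of stay would matter if backyard birds lingered for days, but most of both kinds go within one, so it's reasonable here. Expect broilers to supply over 90% of the infectious birds, with backyard shedders mostly being overnight leftovers or birds exposed before delivery.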